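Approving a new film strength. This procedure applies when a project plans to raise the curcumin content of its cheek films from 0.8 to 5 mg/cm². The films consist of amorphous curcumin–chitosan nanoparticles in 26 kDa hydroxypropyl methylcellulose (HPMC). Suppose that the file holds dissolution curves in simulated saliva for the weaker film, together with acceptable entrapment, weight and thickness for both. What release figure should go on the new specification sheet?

Copying the weaker film's released mass as a minimum would overstate performance, because this HPMC film releases fewer milligrams at high loading.

1. Test 5 mg/cm² beside the weaker film, because physical checks miss the failure.
2. Compare mass as well as percentage, because a lower percentage alone does not show whether less drug came out.
3. Recast in hydroxypropyl starch, which restores release for these particles. Propylene glycol, polyvinyl alcohol and alginate do not rescue HPMC at this loading.
4. Retest at 5 mg/cm², and enter only that measured figure on the sheet.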